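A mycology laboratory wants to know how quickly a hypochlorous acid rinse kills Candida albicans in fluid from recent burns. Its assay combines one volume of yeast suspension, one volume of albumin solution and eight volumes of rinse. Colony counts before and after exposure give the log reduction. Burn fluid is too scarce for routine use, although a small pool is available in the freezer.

The appropriate load follows from what happens in the tube. Killing depends on the chlorine remaining over time, and each organic ingredient removes chlorine at its own rate. Equal protein masses therefore need not give equal survival.

Exudate contains protein fragments that probably react more readily than folded albumin. Low albumin alone consequently overstates killing, while albumin with erythrocytes can quench too much. A better substitute combines peptides with little albumin.

Both additions contribute to the load, so for each ingredient:

Final concentration = (concentration in the inoculum + concentration in the albumin stock) / 10.

The inoculum can thus deliver the peptides. Suspend the yeast in sterile broth containing 15 g/L casein peptone, 5 g/L soy peptone and 5 g/L sodium chloride at pH 7.2. Hold it with 3 g/L albumin for two minutes before adding rinse. Peptone becomes 20/10 = 2 g/L, and albumin becomes 3/10 = 0.3 g/L. Neutralize after 1, 5 and 15 minutes.

These amounts are empirical and rest on limited bacterial evidence. Check them where killing is partial, replacing albumin with centrifuged, sterile-filtered burn fluid and suspending the yeast in standard diluent.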